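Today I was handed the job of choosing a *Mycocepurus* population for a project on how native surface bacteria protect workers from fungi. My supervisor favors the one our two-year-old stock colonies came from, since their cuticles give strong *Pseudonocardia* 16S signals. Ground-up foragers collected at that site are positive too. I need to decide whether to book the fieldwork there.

The two results seem to confirm each other, yet I could get both from a population with no surface *Pseudonocardia* at all. The foragers might carry it in their guts, as several attine lineages do, and a 97% 16S match would not distinguish that from a cuticular population. The stock ants might have been colonized indoors. I know *Acromyrmex* holds its original strains for years, but that is no guarantee for this genus.

I will mark the population unknown and request a small collection first. I want newly emerged workers and foragers from several nests, preserved on the spot. I will sequence dissected propleural plates and guts separately, without culturing, beside blanks and a known wild carrier.

If the plates are consistently positive, even as a minority of reads, we can book. If adequate sampling finds them negative, I will record absence for that population and body site, and treat our stocks as probably colonized in the laboratory. How often that happens is poorly known, but retesting newly collected colonies after rearing would let me check.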